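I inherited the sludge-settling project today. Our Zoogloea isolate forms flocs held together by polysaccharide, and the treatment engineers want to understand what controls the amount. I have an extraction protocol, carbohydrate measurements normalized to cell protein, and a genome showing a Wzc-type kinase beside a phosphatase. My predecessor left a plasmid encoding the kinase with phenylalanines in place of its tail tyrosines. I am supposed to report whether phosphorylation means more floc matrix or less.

What would that plasmid really tell me? If the tail's hydroxyls hold adjacent subunits together, removing them could loosen the oligomer just as phosphorylation would. I might label a strain "unphosphorylated" when it acts the opposite way. That reversal rests on one organism, but I can check for it here.

I'll leave the tyrosines alone and change the enzymes. I need the kinase's Walker A lysine replaced by alanine, a phosphatase knockout, and both together. Deleting the kinase won't do, because export may require its presence.

Then I'll quantify matrix against the parent. A rise with the inactive kinase and a fall with the knockout means inhibition, and the converse means stimulation. Two falls could reflect cycling, lost protein or impaired nucleotide binding. The double should resemble the inactive kinase if the phosphatase acts through it.

I'll blot for kinase and phosphotyrosine, judging inactivation from the double against the knockout, since the parent may show no signal anyway. The inherited construct counts as a mimic only if it agrees with the inactive kinase.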